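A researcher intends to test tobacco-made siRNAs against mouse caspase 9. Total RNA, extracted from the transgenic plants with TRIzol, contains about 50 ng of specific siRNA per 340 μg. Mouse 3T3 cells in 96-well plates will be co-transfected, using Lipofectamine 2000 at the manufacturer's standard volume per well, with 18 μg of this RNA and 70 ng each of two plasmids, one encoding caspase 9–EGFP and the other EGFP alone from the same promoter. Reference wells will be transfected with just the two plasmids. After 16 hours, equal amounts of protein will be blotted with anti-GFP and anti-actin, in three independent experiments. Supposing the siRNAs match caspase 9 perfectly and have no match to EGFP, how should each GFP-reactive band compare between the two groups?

Lipofectamine 2000 is a cationic lipid reagent that binds nucleic acids by charge, regardless of sequence. Efficient delivery needs enough lipid to form positively charged complexes, and the standard amount for a 96-well plate, roughly 0.2 to 0.5 μL per well, handles about 0.1 to 0.2 μg of nucleic acid.

The reference wells contain 0.14 μg of plasmid, which suits that amount. The treated wells contain another 18 μg of RNA, about 130 times the plasmid mass and roughly a hundred times the lipid's capacity. This mostly ribosomal and transfer RNA will swamp the lipid, so little plasmid will enter the cells. The specific siRNA amounts to only about 2.6 ng, or roughly 2 nM in 100 μL. That could silence if delivered well, but its delivery will suffer too.

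Both GFP-reactive bands should therefore be much weaker, possibly undetectable, in the RNA-treated wells: caspase 9–EGFP at roughly 75 kDa and free EGFP at about 27 kDa, even though EGFP has no siRNA match. Actin should be similar because equal protein is loaded. Loss of the fusion band would not demonstrate silencing, and the bands will probably be too faint to give a reliable ratio.

To test specificity, the researcher should enrich the small RNAs, keep total nucleic acid within the lipid's capacity, and give reference wells an equal mass of identically prepared RNA from non-transgenic tobacco. True silencing would then lower the fusion band while leaving free EGFP unchanged.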